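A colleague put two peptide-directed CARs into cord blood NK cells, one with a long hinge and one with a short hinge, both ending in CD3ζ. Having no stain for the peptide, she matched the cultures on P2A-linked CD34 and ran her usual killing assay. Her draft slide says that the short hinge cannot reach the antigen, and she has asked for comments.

The slide needs evidence that the short-hinge receptor was present. CD34 can stain well while one construct yields almost no CAR protein. Before matching cultures, blot equal amounts of reduced lysate for cytoplasmic CD3ζ, alongside untransduced NK cells. Look for a CAR band above the native chain at about 16 kDa. Comparable signal, corrected for loading and CD34 fraction, supports her normalization, though it does not prove surface display. A faint or absent band means expression failed. She should then sequence the plasmid and retest without CD34 before blaming hinge length.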